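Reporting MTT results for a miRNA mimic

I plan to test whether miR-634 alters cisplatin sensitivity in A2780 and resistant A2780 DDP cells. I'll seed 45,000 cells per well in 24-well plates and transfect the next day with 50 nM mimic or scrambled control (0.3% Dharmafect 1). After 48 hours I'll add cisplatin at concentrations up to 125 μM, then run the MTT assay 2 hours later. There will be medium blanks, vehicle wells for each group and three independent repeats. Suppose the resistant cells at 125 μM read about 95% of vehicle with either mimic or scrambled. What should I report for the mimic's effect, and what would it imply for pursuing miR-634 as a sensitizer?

MTT measures the reducing activity of living cells, so a cell that is fatally damaged but still metabolizing counts as viable. Cisplatin enters cells and forms DNA adducts over hours, and the resulting arrest and apoptosis take roughly one to three days to develop. Even 24 hours can understate killing. At 2 hours, you should expect readings near vehicle even at 125 μM, probably in the sensitive A2780 cells too.

The 95% readings therefore leave sensitization untested, because there has been almost no killing for the mimic to increase. Report that neither group showed appreciable loss of MTT signal after 2 hours of cisplatin. This gives you no reason either to drop or to favor miR-634.

Repeat with the readout 48 to 72 hours after adding cisplatin, washing the drug out at 2 hours if you want a pulse. Seed fewer cells so that vehicle wells do not overgrow. Confirm that the parental and resistant curves separate, then compare mimic and scrambled IC50 values, normalizing each to its own vehicle.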